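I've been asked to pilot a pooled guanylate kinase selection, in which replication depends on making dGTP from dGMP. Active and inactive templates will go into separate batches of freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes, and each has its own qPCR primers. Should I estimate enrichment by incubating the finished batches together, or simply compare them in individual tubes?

Two genotypes landing in one liposome is the usual worry, but separate loading removes it. What remains is that the real selection will put makers and non-makers in one liquid. Anything that moves between them gives a signal attributed to the wrong source. A tracer injected into the cerebellum can likewise reach nearby neurons, probably along a fibre tract, and add their connections to the map.

Here producers support inactive neighbours, probably because nucleotides escape despite being charged. Individual tubes would hide this and promise more enrichment than the library will deliver.

So I'll mix the batches 1:1 after the last thaw, with DNase outside, keeping unmixed samples as references. Extra amplification of inactive DNA in the mixture will be my measure of cross-feeding. I'll also run everything with 30 mol% cholesterol, which partly suppresses it, scaling the phospholipids down proportionally, and keep whichever membrane enriches best while yielding enough active DNA.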